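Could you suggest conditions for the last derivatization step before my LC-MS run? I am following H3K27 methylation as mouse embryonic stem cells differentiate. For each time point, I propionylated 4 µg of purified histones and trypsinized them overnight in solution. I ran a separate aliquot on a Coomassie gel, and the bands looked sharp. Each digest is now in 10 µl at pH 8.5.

Use the standard phenyl isocyanate conditions. Working in a fume hood, add 3 µl of freshly made 1% (v/v) reagent in acetonitrile, hold at 37 °C for 60 minutes, and then acidify and desalt.

That dose falls short when the peptides have been recovered from gel pieces, in which case I would use 5% stock for 90 minutes. Your gel only received a separate aliquot, however. The material going to the instrument stayed in solution throughout, so nothing here calls for the stronger treatment.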